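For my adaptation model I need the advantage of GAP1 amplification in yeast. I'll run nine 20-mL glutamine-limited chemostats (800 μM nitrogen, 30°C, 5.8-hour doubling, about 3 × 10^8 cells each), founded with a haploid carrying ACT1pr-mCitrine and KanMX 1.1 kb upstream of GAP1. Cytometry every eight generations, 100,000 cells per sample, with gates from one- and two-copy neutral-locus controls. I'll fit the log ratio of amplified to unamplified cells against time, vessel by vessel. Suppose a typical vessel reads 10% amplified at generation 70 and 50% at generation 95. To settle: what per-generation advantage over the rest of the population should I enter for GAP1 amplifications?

The odds of being amplified rise from 1/9 to 1 in 25 generations, so the natural-log slope is ln(9)/25, or 0.088 per generation. The question is whether the measurement itself appreciably shapes that slope.

Besides reporting copy number, mCitrine consumes scarce nitrogen, as does the KanMX product, and amplification duplicates both genes. Unamplified competitors already carry one cassette, however, so only the extra copies count. At a rough few tenths of a percent of cellular protein per copy, the growth cost should be of similar order, perhaps 0.001 to 0.005. It would need to approach 0.02 to alter the estimate materially, which is unlikely at two or three copies.

The gates also admit some budded or adhering single-copy cells. With ordinary doublet exclusion and size correction, this matters mainly while amplifications are rare. Even if two percentage points of the initial 10% were false positives, the corrected slope would only rise to about 0.096.

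Finally, new amplifications add to the count without reflecting selection. Even a generous formation rate of 10^-4 per division contributes no more than about 0.001 to the slope once carriers reach 10%.

The value to enter is about 0.09 per generation, equivalent to a relative fitness of about 1.09 with a generation defined as the 5.8-hour doubling, or 0.015 per hour. This is the average advantage of amplified lineages over the contemporary, also evolving, remainder of the population during generations 70 to 95.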